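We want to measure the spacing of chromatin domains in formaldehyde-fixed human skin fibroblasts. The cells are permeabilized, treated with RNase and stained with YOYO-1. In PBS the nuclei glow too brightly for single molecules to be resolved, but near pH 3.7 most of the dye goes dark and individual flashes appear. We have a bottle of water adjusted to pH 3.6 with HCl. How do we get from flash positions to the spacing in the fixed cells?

Each flash marks where DNA sits during recording, so measured spacing equals original spacing times any contraction. Abrupt acidification can remove roughly 40% of nuclear volume within ten minutes, despite fixation and low salt. If contraction is uniform, lengths scale by 0.6^(1/3), or about 0.84. That estimate rests on one cell line, and rescaling may not restore fine structure.

Contraction must therefore be minimized, and slow acidification greatly reduces it. Seal the cells in fresh PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Record after three to five hours, as pH approaches 3.7.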